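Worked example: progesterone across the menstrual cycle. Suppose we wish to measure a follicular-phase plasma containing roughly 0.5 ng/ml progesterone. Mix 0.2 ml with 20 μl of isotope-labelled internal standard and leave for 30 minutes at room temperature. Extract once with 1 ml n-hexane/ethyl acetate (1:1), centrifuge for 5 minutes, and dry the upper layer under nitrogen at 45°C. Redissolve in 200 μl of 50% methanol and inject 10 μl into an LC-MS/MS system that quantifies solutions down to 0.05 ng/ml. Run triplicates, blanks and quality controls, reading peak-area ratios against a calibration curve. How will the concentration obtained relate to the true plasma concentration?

Let's follow the progesterone through the tube. We start with 0.2 ml at 0.5 ng/ml, which is 0.1 ng. We finish in 200 μl, so complete recovery would give 0.5 ng/ml in the vial and 5 pg on the column. That is ten times the quantification limit.

Could a single extraction leave too much behind? We would have to lose about 90% before falling to 0.05 ng/ml. Progesterone is neutral and very lipophilic, and we are using nearly five volumes of a solvent that suits it well. Its binding to plasma proteins is reversible and is disrupted during extraction. As a rough estimate, we should recover 80% or more, giving at least 0.4 ng/ml. Even 50% recovery would leave us five times above the limit.

Would those losses bias the answer? The labelled standard has had 30 minutes to equilibrate with the plasma, so it should be lost in the same proportion during extraction, transfer and drying. If we keep 80% of each, their ratio is unchanged. The 20 μl addition does not bias the result either, since we calibrate with the same amount of standard per sample volume.

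We might also lose signal through ion suppression by extracted lipids. The co-eluting standard corrects for that too, unless the signal becomes too weak to measure. Even halving the response on top of 50% recovery would leave us above the limit, and this extraction removes most salts and protein.

We should therefore obtain the true total plasma progesterone concentration, about 0.5 ng/ml or 1.6 nmol/l, within ordinary assay error of roughly 10–15%. We need neither a second extraction nor a separate recovery correction.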